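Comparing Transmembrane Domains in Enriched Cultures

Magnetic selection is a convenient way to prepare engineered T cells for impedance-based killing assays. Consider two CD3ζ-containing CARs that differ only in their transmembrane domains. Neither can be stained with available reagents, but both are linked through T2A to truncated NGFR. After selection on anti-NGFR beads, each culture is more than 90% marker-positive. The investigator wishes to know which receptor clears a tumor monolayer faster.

Plating equal numbers of these cells seems fair, but the beads select only for NGFR. Proteins translated from one transcript can have different fates, and a highly pure culture may contain hardly any CAR even when its close relative expresses well. The impedance traces would then suggest a signaling difference where a receptor is simply missing. The frequency of such failures is unknown, so each final construct needs checking.

Before plating, separate equal amounts of lysate from both cultures and donor-matched untransduced cells on a reducing gel. Immunoblot for the cytoplasmic portion of CD3ζ. Every lane should show the endogenous chain near 16 kDa, while the CAR appears at roughly 0.11 kDa per residue, plus glycosylation. Divide its unsaturated signal by the loading control and then by the NGFR-positive fraction.

Comparable values support dosing by NGFR count, although they do not prove that the receptor reaches the surface. Substantially different values confound the assay. A faint or absent CAR band beside normal endogenous CD3ζ indicates expression failure, which further enrichment cannot repair. Sequence the vector and test it without the marker cassette.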